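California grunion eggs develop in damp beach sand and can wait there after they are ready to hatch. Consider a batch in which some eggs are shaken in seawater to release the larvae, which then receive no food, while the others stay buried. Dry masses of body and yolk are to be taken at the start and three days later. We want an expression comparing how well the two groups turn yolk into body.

Let Y be yolk lost and e the true efficiency. Buried embryos gain eY. Swimmers gain eY + I, where I is mass from anything swallowed, so gain divided by yolk loss gives e + I/Y. Weighing cannot separate those terms, and withholding food does not guarantee that I is zero: larvae in clear water can fill their guts and defecate within two days while unhatched siblings remain yolky. Therefore, before drying, examine both groups microscopically for yolk, foreign material and feces, and compare only samples taken before ingestion. The evidence comes from frogs, so look to see whether grunion do likewise.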